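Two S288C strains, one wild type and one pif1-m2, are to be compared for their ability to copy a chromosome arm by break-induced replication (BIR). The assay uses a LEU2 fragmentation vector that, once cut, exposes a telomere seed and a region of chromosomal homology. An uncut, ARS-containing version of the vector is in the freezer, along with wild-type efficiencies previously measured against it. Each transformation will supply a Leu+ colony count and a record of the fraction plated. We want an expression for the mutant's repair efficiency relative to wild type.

Take the denominator for both strains from a CEN/ARS LEU2 plasmid that has no telomere seed. The reason follows from what a colony requires.

First, divide each count by its fraction plated. Call the corrected linear-vector count L and the corrected circle count C.

Second, let T represent the competence of a preparation at a fixed DNA dose. Linear DNA must enter and be repaired, so L = k × T × B, where B is the probability of successful BIR and k covers handling and uptake differences between the DNAs, assumed equal across strains.

Third, a circle must enter and then become established and maintained, with probability E. Thus C = T × E.

Fourth, divide the counts from one preparation. Competence cancels, leaving R = L/C = k × B/E.

Fifth, compare the strains:

R(mutant)/R(wild type) = [B(mutant)/B(wild type)] × [E(wild type)/E(mutant)].

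This measures relative BIR only when E is similar in both strains. Needing no repair does not guarantee that. A seed-bearing ARS circle can give no transformants in pif1-m2, which an ordinary centromeric plasmid can transform. If E(mutant) is zero, R is undefined. If it is halved, the apparent efficiency doubles. Plating more cells cannot remove that bias.

Sixth, notice that E also depends on the plasmid. A control that transforms better lowers R even in wild type, so the stored wild-type values cannot be reused.

In practice, give portions of each preparation 100 ng of linear vector or 100 ng of seed-free plasmid, and plate at dilutions chosen from a pilot. Inspect the raw control counts, calculate R, and compare strains over at least three independent experiments.

The failure is known for one vector, and the seed's role is likely but untested. Pilot both circles, plating all of the mutant's seed-bearing transformation. To establish the cause, test that same backbone with the seed removed.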